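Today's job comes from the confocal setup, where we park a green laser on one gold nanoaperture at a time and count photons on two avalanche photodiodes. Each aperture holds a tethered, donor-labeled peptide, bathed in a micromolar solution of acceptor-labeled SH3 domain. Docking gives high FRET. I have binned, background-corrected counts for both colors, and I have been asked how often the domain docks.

Normally I would threshold A/(A + D), but labeled protein stuck inside the aperture can raise acceptor counts (A) without lowering donor counts (D), faking a docking event. I need the donor drop too. After correcting bleed-through and removing donor blinks and bleaching, I will calculate **A × (D − D0)²**, with D0 the median of that peptide's upper donor plateau. Each trace gets its own threshold, between the near-zero baseline and clearly anticorrelated events. This is unproven on our instrument, so I will check a nonbinding peptide with labeled protein present.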